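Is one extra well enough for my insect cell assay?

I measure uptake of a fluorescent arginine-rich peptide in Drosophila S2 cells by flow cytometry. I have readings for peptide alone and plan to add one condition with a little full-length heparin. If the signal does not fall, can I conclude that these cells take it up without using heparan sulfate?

That conclusion could dismiss a real dependence. Long heparin chains overloaded with peptide can multiply uptake, probably through endocytosis of aggregates. Low doses can also inhibit, and findings vary between labs, so test the direction in your insect cells.

Titrate from peptide excess to at least a threefold excess of binding sites, estimating sites per chain as the magnitude of chain charge divided by peptide charge. If aggregates cause a rise, expect inhibition with plentiful heparin or at 4 °C against a cold control, and no rise with short, nonaggregating fragments.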